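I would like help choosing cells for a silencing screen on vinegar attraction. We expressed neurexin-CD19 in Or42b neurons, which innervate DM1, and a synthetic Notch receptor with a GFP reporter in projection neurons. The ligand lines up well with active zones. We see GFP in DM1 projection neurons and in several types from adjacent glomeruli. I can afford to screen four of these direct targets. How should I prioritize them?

Validate the list first, because those neighbors may not be targets. Neurexin-tethered ligand can mark unconnected cells despite good active-zone staining, probably by signaling where membranes merely touch. Repeat the tracing with synaptobrevin and syndecan fusions, using a membrane-bound reporter. For each ligand, count uniglomerular cells with dendrites outside DM1, tallying multiglomerular cells separately. Keep only ligands that label DM1 cells without raising mismatches above driverless controls. Reports from different labs conflict, so check both replacements this way. Then screen the candidates that appear most consistently across lobes with a passing ligand.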